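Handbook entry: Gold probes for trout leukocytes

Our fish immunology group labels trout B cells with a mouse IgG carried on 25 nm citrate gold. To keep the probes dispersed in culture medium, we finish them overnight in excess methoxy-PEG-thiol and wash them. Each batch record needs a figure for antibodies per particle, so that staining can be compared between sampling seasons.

1. Anchor the IgG through sulfur, because backfilling can leave merely adsorbed antibody undetectable, even when added first and below saturation. React it with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline, pH 8.6, overnight at 4 °C.
2. Incubate about 10 IgGs per bare particle for two hours at 4 °C, using fewer if the gold aggregates. Expect to keep roughly half.
3. Backfill with excess 5 kDa methoxy-PEG-thiol overnight at 4 °C, then wash by centrifugation to remove free protein.
4. Carry unmodified IgG through in parallel. Findings differ between laboratories, and this checks the loss for our antibody.
5. Divide the washed sample's A450 (1 cm path) by 1.1 × 10⁹ to get particle molarity, since washing also loses gold.
6. Release protein with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold.
7. Quantify the supernatant by fluorescently stained SDS-PAGE. Use plain and PEGylated standards, because PEG shifts bands.
8. Record (protein mass / molar mass) / moles of particles. Enter blank lanes as below the faintest visible standard.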